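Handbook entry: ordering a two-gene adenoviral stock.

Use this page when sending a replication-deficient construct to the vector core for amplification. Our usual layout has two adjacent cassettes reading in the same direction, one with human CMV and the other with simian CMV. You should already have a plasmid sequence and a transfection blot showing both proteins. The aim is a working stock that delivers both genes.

The upstream gene sits between related promoters. Despite only about 61% identity, they can recombine and almost erase it within three viral passages.

1. Swap one for an unrelated promoter such as EF1α, because a diverged CMV is an unreliable safeguard.
2. Digest DNA from the purified working stock beside the plasmid, because titre and plasmid checks miss deletions. Evidence is limited, so check redesigned vectors too.
3. Rebuild if the upstream gene's fragment is markedly weakened relative to backbone bands, because dosing by titre would overstate its delivery.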